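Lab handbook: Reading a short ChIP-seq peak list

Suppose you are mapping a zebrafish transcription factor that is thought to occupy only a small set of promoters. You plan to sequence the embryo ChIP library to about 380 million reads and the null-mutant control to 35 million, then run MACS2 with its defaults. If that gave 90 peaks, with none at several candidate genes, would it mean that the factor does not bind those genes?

Declaring those genes unbound could discard real targets. For NLRC5 in mouse T cells, MACS2 2.0.10 with a shallow control finds only about half as many peaks in a very deep library as in random subsets of it. In zebrafish, or with another version, this is a risk to check.

1. Draw five random sets of 30 million ChIP reads, treating that size as a starting point. This lowers both absolute depth and the imbalance with the control, either of which might cause the loss.
2. Run each set and the whole library against the same control at the default q = 0.05, so that only ChIP depth differs.
3. List peaks that recur in the sets but are absent from the whole-library call. Use coordinates, since totals cannot identify missing sites.
4. Test those peaks in a biological replicate or by ChIP-qPCR against the mutant, because the sets inherit their library's artifacts.
5. If the missing peaks are confirmed, build your list from the subsets. If no recurring peak is missing, keep all the reads.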